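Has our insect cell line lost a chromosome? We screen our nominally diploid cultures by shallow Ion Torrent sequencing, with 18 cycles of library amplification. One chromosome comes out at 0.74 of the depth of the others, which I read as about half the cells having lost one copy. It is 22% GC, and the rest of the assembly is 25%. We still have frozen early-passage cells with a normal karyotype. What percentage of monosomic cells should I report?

Sequence those early-passage cells before reporting any loss. Amplification can disfavour very AT-rich fragments, so a chromosome with slightly less GC can look depleted at normal copy number. In the nematode Strongyloides ratti, two X copies can yield only about two-thirds of the expected depth, apparently for this reason. A comparable effect would explain your whole deficit, and stricter unique-read filtering would not cure it.

Run several control libraries with the same DNA amount, polymerase, 18 cycles, instrument and mapping settings. Call their average ratio for this chromosome b. The fraction of cells missing one copy is then 2(1 − 0.74/b). A baseline of 0.74 means no detectable loss, 0.80 means 15%, and your reading is right only if b is close to 1.

Use the scatter between controls for your error bars, and see whether the corrected ratio stays constant along the chromosome and across GC bins, as true monosomy should. Support for this effect is patchy across laboratories, so the controls are also your test of whether it occurs on your setup.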